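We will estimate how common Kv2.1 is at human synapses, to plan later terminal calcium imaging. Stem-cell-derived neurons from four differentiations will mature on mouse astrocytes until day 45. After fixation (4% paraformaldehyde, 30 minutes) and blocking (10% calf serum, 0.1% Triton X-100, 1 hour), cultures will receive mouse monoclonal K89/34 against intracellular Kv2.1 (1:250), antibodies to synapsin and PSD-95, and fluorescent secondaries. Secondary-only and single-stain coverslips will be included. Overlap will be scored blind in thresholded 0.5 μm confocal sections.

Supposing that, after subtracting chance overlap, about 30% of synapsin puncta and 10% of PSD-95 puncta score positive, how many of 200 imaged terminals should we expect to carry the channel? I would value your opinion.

K89/34 recognizes an epitope in the cytoplasmic tail of Kv2.1, which Triton permeabilization makes accessible. Blind scoring and subtraction of chance overlap then estimate how often its signal is associated with each synaptic marker. Synapsin marks terminals, so that is the percentage relevant to your calcium imaging.

Could the antibody be sticking to something else in terminals? Secondary-only coverslips would not reveal this, but it would require a cross-reacting protein concentrated in a sizeable subset of boutons. K89/34 is a well-characterized monoclonal with good specificity for Kv2.1, and your fixation and blocking are conventional, so there is little reason to expect that.

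The crowded postsynaptic density could also hide some epitope. That would lower the PSD-95 figure, which does not enter your calculation. For masking to mislead you about terminals, the signal over synapsin would have to come largely from the postsynaptic cell. Yet channels hidden in the density produce no signal, and visible dendritic channels should overlap PSD-95 at least as readily as synapsin. Your threefold difference runs the other way.

I would therefore plan on about 60 of 200 terminals carrying detectable Kv2.1, provided you image comparable day 45 cultures and select terminals in a similar way. Sampling alone gives a rough 95% range of 47 to 73, and variation among differentiations will widen that somewhat. Spread the recordings across differentiations, and expect roughly 140 terminals without detectable channel.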